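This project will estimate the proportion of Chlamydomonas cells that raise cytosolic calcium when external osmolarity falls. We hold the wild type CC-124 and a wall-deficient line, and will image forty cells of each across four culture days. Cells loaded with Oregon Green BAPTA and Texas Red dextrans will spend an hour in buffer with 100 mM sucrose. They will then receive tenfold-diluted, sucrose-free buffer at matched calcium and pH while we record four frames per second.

Hypo-osmotic calcium spikes typically occur in half or more of walled cells, but can be absent from wall-deficient ones. CC-124 will therefore supply the primary estimate. Pooling the strains, or treating the mutant as the more sensitive reporter, could conceal the response. We will retain the planned drop to very dilute buffer because mild shocks are ineffective.

Each cell-body green/red ratio will be smoothed (Savitzky-Golay, window 5, order 2) and divided by an asymmetric least squares baseline. A responder must exceed 1.03 in at least two successive frames. A cutoff of 1.10 would reject most real spikes, which rise about 6%. Unstimulated recordings will be scored identically to measure false positives.

If the mutant stays flat, we will apply 120 mM NaCl to check the indicator, since wall-deficient cells can outperform walled cells under salt stress. Should none of the forty respond to dilution, we will report a 95% upper bound of about 3/40, or 7.5%. We will not attribute a difference to the wall itself, because existing evidence is sparse and that claim would require genetic rescue.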